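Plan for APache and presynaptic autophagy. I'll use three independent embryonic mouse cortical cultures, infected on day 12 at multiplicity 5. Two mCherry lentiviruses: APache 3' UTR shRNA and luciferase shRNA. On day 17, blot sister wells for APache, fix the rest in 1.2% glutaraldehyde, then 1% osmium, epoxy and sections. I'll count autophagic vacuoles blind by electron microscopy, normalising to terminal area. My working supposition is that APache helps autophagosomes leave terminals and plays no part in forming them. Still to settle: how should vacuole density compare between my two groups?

The number of vacuoles you catch in a terminal reflects how fast they form and how long they stay. Presynaptic autophagosomes are made locally and cleared mainly by retrograde transport, becoming degradative as they approach the soma. On your supposition, knockdown leaves formation running while lengthening their stay, so they should accumulate. Terminals have little lysosomal capacity to compensate.

One thing that could blunt this is insufficient depletion in five days. Lentiviral expression takes a couple of days to build, and existing APache must then turn over. Still, multiplicity 5 should reach most neurons, which matters because you cannot see mCherry in these sections, and autophagosomes normally depart over minutes to hours. Even a day or two of substantial depletion should be enough, and your sister-well blot will show whether the protein has fallen.

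I also considered the denominator, since disturbing an AP-2 partner could alter membrane recycling and terminal size. To mimic a doubling in density, however, profile area would have to halve, which would be obvious in the areas you are already measuring. The same disturbance could produce enlarged endosomes that resemble vacuoles, but glutaraldehyde and osmium preserve membranes well enough to exclude most of them if you require a double membrane or enclosed cytoplasmic material.

You should therefore expect more autophagic vacuoles per unit terminal area with APache shRNA than with luciferase shRNA. Most control profiles will contain none, so the change will probably appear as a larger fraction of terminals containing one or more. As a rough guide, halving the exit rate would double the density if exit dominates clearance. That result would fit your supposition, although a static count alone would not establish that formation is unchanged, because faster formation also raises density.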